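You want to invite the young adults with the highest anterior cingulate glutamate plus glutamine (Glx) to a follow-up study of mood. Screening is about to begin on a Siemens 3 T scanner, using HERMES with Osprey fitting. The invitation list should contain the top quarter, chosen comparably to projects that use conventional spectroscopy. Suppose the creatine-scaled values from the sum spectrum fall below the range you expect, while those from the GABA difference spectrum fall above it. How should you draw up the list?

Acquire short-echo-time PRESS in the screening voxel and select on that. Use 35 ms and 64 averages repeated every 2 seconds, allowing roughly two extra minutes plus setup and a water reference.

The offsets you see are expected, but the threat to your list is the ordering. With this population and setup, neither HERMES spectrum reliably ranks people as PRESS does, so its top quarter may contain different people. Shifting or multiplying the values produces exactly the same invitations as before. Tissue correction is not a dependable repair, and neither is switching spectra. The two echo times may capture different mixtures of signals, or true differences between people may be small relative to measurement error.

Because other labs do not all get the same result, check yours. For participants with both scans, calculate Spearman's correlation between PRESS and each HERMES estimate, with confidence intervals. Let HERMES stand in for ranking only if its correlation is convincingly strong. Otherwise, keep HERMES-only values out of the PRESS list and book those candidates for the missing scan.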